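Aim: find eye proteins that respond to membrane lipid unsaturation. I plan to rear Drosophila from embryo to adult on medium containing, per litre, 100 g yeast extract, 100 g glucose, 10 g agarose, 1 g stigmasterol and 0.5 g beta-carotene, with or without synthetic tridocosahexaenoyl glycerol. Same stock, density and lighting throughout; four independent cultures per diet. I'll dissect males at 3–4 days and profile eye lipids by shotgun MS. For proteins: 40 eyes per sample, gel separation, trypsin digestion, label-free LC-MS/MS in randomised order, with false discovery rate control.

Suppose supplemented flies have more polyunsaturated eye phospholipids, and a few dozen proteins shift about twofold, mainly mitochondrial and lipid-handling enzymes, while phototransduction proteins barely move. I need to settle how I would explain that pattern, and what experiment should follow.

The interpretation depends on what separates the two diets. Yeast extract supplies very little lipid, so control flies make nearly all their fatty acids from sugar and amino acids. Supplemented flies receive both polyunsaturated chains and their only substantial source of dietary fat. Matching stock, density and lighting cannot cancel that second difference.

To matter, added fat would only need to shift some metabolic enzymes about twofold. That is quite plausible after lifelong feeding against a nearly fat-free baseline. The dose is unstated, but enough to remodel eye phospholipids could also suppress fatty acid synthesis and increase storage and oxidation, even while adding few calories. Mitochondrial and lipid-handling enzymes are exactly the proteins expected to respond. The lipidomics confirms that membranes changed, but does not show that this caused the protein shifts.

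Docosahexaenoate also oxidises readily in food, potentially causing stress or destroying beta-carotene. Severe carotenoid loss would lower rhodopsin, so stable phototransduction proteins argue against it. Milder peroxide stress remains possible, particularly if detoxification enzymes are among the hits.

The pattern should therefore be described as a metabolic response to supplementation with this triacylglycerol, with phototransduction protein abundance largely maintained despite greater membrane unsaturation. It cannot yet be attributed to unsaturation, and ordinary fat handling could explain much of it. The next experiment should compare the basal and supplemented diets with ones containing an equal fatty acid mass as triolein or an absorbable saturated triacylglycerol, using fresh food and repeating lipidomics and proteomics. Eye triacylglycerol and phospholipid profiles should confirm comparable fat uptake with differing unsaturation. Proteins that shift with every fat are responding to lipid supply. Those that track phospholipid polyunsaturation at constant total fat, ideally across graded mixtures, are the candidates sought, and electroretinograms could test whether visual function changes despite stable protein levels.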